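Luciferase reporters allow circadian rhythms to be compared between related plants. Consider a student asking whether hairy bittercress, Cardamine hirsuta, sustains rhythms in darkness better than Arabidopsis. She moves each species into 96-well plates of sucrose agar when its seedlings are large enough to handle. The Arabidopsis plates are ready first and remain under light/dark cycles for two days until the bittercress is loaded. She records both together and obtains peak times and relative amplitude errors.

Recording together does not make these groups comparable. Two extra cycles in wells can weaken Arabidopsis rhythms and delay them by about two hours, mimicking a species difference. Stagger sowing so that both species are loaded late on the same day, and record from that dusk. Report the percentage of failed fits, and assign each failure a relative amplitude error of 1 before averaging over all seedlings, because omitting them flatters weak groups. Whether bittercress shares this sensitivity is uncertain. Check by giving equally aged seedlings zero to three cycles in wells.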